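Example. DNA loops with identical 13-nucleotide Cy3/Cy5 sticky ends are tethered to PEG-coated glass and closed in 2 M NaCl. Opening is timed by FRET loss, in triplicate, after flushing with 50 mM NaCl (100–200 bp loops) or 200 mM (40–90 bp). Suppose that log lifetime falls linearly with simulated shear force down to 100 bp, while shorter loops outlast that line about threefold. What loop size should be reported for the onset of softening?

The lifetime of a loop depends both on the force pulling on its annealed ends and on the intrinsic stability of that 13-base-pair duplex. Softening would lower the force below its simulated value and prolong the lifetime, but so would anything that stabilizes the duplex.

Here the salt concentration changes at exactly the size where the departure appears. Every loop of 100 bp or more opens in 50 mM NaCl, and every shorter loop opens in 200 mM. The extra salt screens repulsion between the strands. Much of the resulting stabilization comes from faster association, but dissociation also slows, and a factor of roughly two to a few is plausible for this duplex over a fourfold salt increase. The entire discrepancy is only ln 3, or about 1.1 kT, in barrier height. Higher salt also makes DNA slightly easier to bend, which acts in the same direction.

The shape of the departure matters too. Softening should flatten the slope, giving a gap that widens as loops shrink and the predicted force climbs steeply. A roughly constant threefold offset from 90 to 40 bp is more naturally explained by a change in the zero-force opening rate.

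No onset size should be reported from these data, since the apparent break at 90–100 bp is most likely caused by the buffer change. Overlapping sizes, such as 80–120 bp, should be measured at both salt concentrations, or the whole series at 200 mM. Only a change of slope that persists within one buffer would locate softening.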